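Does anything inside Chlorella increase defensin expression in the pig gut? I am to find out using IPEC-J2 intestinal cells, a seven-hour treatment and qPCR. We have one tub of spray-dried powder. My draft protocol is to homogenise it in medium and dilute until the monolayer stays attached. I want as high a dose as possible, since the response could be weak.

I should wash half the powder before breaking any algal cells. For IPEC-J2 exposures of up to eight hours, this makes Chlorella extract tolerable at roughly ten to a thousand times the dose. Dilution alone could leave too little to induce defensins.

I'll divide a 10% w/v suspension in isotonic medium and give one portion two low-speed washes, keeping the liquid and restoring the original volume. After homogenising and clarifying both alike, I'll plate them beside the washes and a medium control for seven hours, stepping tenfold from 1% to 0.0001% starting powder. Rounding or lifting marks the limit.

If the limits agree, I'll drop washing. Any gain must also hold at matched, blank-corrected pigment content, or I'll count it as lost algae.

My benchmate asks, "Do we actually know why rinsing helps?" The cause is unsettled. Probably something harmful leaves in the liquid, perhaps cultivation salts or soluble algal compounds. Toxic washes would demonstrate removal without identifying the substance. If the gain holds, I'll use washed extract at half its limit, confirm healthy cells and a defensin response, and report both limits.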